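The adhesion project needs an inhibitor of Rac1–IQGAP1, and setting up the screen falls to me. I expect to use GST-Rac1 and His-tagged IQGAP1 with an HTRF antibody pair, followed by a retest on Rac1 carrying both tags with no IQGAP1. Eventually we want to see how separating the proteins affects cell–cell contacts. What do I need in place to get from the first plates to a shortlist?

I should obtain His-GST and make it the basis for rejection, holding any hit that lowers dual-tagged Rac1 until that comparison is done. In the Cdc42–IQGAP1 assay, some compounds lower the dual-tagged target, spare His-GST and disrupt the native complex. Treating partner-free activity as proof of interference loses them. That has not been established for Rac1, but it gives me good cause to look.

First, I will run each hit's dilution series on 100 nM dual-tagged Rac1 and 100 nM His-GST, changing neither antibodies nor buffer. A compound that brings down His-GST at similar doses is out. One that leaves both alone stays in.

Second, a compound that brings down only the Rac1 fusion gets a binding test. It might bind specifically, or it might merely unfold or aggregate the protein. Thermophoresis seems worth trying, using GST-free Rac1 and an unrelated protein with an identical tag and dye. I will combine 100 nM labelled protein 1:1 with compound for final compound concentrations of 244 nM to 500 µM, capped at the solubility limit. A dose response from Rac1 alone moves the hit forward, while similar responses from both put it at the back.

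Third, I must be careful with flat curves that end early. With Cdc42, binding can require about ten times the HTRF dose, so where solubility keeps me below that, co-immunoprecipitation will settle the matter.

Fourth, I will test survivors on the native complex, borrowing the Cdc42 conditions as a starting point. That means 50 µM compound in lysate, partner recovery normalised to bait, and a retest across 0.2 to 50 µM.

Finally, I will measure active Rac1 and cell contacts in treated cells, since plate controls cannot tell me what happens there.

I will prepare His-GST and GST-free Rac1 before screening, and shortlist the hits that spare the tags and hold up in these follow-ups.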